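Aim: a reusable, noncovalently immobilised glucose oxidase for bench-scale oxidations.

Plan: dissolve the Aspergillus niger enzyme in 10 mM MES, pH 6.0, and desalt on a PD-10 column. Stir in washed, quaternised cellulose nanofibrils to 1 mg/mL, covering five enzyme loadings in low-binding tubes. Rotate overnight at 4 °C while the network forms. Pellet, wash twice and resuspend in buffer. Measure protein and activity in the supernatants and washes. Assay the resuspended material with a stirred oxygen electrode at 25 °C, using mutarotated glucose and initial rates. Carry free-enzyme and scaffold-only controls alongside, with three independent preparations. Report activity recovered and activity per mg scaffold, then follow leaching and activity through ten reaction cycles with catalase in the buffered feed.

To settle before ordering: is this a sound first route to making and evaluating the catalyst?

Electrostatic immobilisation needs an enzyme and a support that carry opposite charges under conditions where the enzyme is stable. Aspergillus glucose oxidase has an isoelectric point of roughly 4.2, so it is negatively charged at pH 6.0, while quaternary ammonium groups remain positive. Desalting into dilute MES favours association. The enzyme is robust at this pH, and its tightly bound FAD should survive both the column and the washes.

Recovery deserves more thought, because pelleting and washing are procedures suited to dense beads, whereas charged nanofibrils can remain dispersed. Here, however, an enzyme bearing many negative charges can neutralise and bridge the fibrils, encouraging a network that sediments. Five loadings give a fair chance of finding that range. Fibrils left in suspension would make bound enzyme appear unbound, but that enzyme would also be lost in practical use, so recovered activity remains an honest measure of the preparation.

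A hydrated network could also restrict oxygen delivery and lower the apparent activity. Stirring and initial rates limit external depletion, and any remaining internal resistance is part of the catalyst's real performance. The electrode is unaffected by turbidity, and mutarotation prevents drift in the supply of the reactive beta anomer. Catalase retained from the feed could reduce net oxygen uptake by up to half, but it is introduced after the initial recovery measurements and is present throughout cycling, so the cycles remain comparable with one another.

During reuse, peroxide could damage the enzyme, gluconic acid could lower the pH, and accumulating gluconate could weaken adsorption. Catalase and the buffered feed address the first two possibilities. The third is a real limitation of ionic attachment, but following leaching alongside activity for ten cycles measures it directly.

None of these risks seems likely to make the evaluation misleading. Confidence is fairly high that the route will yield active, recoverable material, although its durability remains for the experiment to establish. The materials can be ordered and the work should go ahead as planned.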